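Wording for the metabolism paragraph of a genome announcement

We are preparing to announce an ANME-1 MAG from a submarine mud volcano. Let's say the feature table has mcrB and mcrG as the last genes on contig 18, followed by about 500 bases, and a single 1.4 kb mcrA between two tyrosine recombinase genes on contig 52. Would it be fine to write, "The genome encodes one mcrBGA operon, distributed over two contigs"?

Look at those last 500 bases first. Your mcrA is about 300 bases shorter than normal and has integrase-family neighbors where you would expect mcrG. Other ANME-1 MAGs with that signature have a further mcrA fragment sitting unannotated beside mcrBG. Whether or not the contig break is what makes the software miss it, the feature table cannot justify your sentence, and the check is the same.

Align the tail of contig 18 to a full-length ANME-1 mcrA, using a translated search if the nucleotide match is weak. Add the contig 52 gene and compare the reference positions covered. Your wording requires complementary pieces that meet at contig ends. Coverage of the same region twice, in different surroundings, argues for separate loci.

If the tail is uninformative, list the genes by contig without claiming a copy number. If you see the overlap, annotate the fragment as partial and write, "The MAG appears to contain two mcrA loci, an operon copy interrupted by a contig end and a truncated, integrase-flanked copy, in one population or in closely related strains."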